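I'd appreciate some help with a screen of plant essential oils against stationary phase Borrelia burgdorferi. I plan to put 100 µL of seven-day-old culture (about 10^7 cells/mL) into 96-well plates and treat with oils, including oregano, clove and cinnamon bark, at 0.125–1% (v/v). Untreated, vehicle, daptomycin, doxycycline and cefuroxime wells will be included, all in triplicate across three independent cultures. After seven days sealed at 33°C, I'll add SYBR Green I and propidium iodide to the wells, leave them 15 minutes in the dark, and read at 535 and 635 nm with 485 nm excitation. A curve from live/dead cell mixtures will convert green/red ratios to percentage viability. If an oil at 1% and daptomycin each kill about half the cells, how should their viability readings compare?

You can't count on them matching. Daptomycin should read roughly 50%, but the oil could read far from that, even appearing inactive despite killing half the cells.

Your standard curve assumes that the green and red light comes from stained bacteria, and you are reading with the oil still present. Each well holds about a million spirochetes, with very roughly nanograms to tens of nanograms of DNA, alongside about a milligram of oil. Major constituents such as carvacrol and eugenol absorb mainly in the ultraviolet, but at that excess, even minor fluorescent constituents or oxidation products could rival the bacterial signal. At 1%, these oils also form droplets that scatter light and can take up dye.

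Extra green signal would inflate apparent survival, while extra red signal or loss of green would exaggerate killing. The size and direction will depend on the oil. Your vehicle wells and live/dead standards contain no oil, so they won't reveal this, and replicates will simply reproduce it.

Add cell-free wells for every oil and concentration, incubated alike and read with and without dyes. Also spike oil into known live/dead mixtures just before reading. If the blanks are appreciable, subtract each channel before taking the ratio, or pellet and wash the cells before staining. For oils that interfere, count green and red spirochetes by fluorescence microscopy, and confirm promising hits by washing and subculturing in fresh medium.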